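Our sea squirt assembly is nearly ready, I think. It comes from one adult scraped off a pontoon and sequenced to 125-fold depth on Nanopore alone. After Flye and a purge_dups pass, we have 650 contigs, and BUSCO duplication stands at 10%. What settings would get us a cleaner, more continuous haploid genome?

Tightening the purge is the usual first move, yet the breaks caused by heterozygosity would survive it. Change the assembler's input. Map reads with LAST and last-split to retained contigs and haplotigs together, throw out those belonging to haplotigs, and rerun Flye from the beginning on everything else. Keep cycling, recalibrating purge_dups for the locally halved coverage, until it detects no haplotigs. Among rounds that preserve BUSCO completeness, take the best compromise between N50 and duplication, however early it came. The approach is lightly tested, so confirm that it outperforms your present contigs.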